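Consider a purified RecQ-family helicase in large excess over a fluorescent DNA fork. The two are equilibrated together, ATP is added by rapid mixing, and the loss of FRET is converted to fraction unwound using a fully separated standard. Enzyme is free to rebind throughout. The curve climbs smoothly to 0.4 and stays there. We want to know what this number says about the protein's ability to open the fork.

In a simple model, forks open at rate u and re-form at an effective rate r. Then dF/dt = u(1 − F) − rF, which gives

F(t) = A[1 − exp(−kt)], where A = u/(u + r) and k = u + r.

It is tempting to treat u as intrinsic and blame r. But u depends on how much enzyme is in a productive state. If preincubation sets that state and it persists during measurement, A depends on the sample's history. Replicates share that history and cannot expose it.

We must therefore vary history alone. Incubate enzyme with fork and trigger with ATP, then incubate enzyme with ATP and magnesium and trigger with fork. Use five minutes for each, at identical temperatures and final concentrations. Fit both, adding a second exponential if needed, and compare total amplitudes and rates. Any gain should be absent with ATPase-dead protein.

ATP-first mixing can roughly double A, although the evidence covers one enzyme and this model proves no mechanism. Its rates also include DNA binding. Unequal plateaus make 0.4 a protocol-dependent yield, while equal ones direct attention to reannealing, inactivation or ATP depletion.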